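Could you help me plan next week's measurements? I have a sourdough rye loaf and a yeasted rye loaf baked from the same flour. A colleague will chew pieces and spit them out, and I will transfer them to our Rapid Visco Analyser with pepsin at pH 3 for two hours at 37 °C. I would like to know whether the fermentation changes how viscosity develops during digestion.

Modify the cup first, because its smooth wall lets chewed rye travel around with the paddle as one unmixed lump. Fix three plastic strips, 1 × 1 × 50 mm, upright on the inside wall, 120° apart. Keep your standard paddle, so the lump breaks against these baffles in a gap of about 1 mm. Check in a pilot that the paddle turns freely and carries no bread.

Compare the loaves by their baselines, treating viscosities as relative. Save the brief spikes too. They probably come from fragments catching, giving you a qualitative record of disintegration.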